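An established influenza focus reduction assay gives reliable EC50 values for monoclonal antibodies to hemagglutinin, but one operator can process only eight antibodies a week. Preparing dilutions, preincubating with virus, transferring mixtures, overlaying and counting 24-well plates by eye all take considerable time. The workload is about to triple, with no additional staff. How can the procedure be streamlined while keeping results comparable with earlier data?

Move the assay to 96-well plates, with multichannel pipetting and automated counting. This removes most of the handling and should make 24 antibodies a week realistic. Keep the cells, virus stock, medium, minimum focus size and antibody in the overlay unchanged, since these can all affect the EC50.

Prepare eight threefold dilutions in a plate that mirrors the cell plate, add virus, preincubate and transfer 50 µl per well. Four antibodies in duplicate leave room for a reference antibody, virus-only wells and uninfected wells, so the week's work fits on six plates per replicate run. An electronic multichannel pipette and single-use virus aliquots save more time. If you use agarose or methylcellulose, try 0.6 to 1.2% Avicel, which pipettes and washes off easily.

Retitrate the virus in the new format, aiming for roughly 100 to 200 separate foci per well. Fixing at about 18 to 24 hours usually keeps them from merging. Stain for nucleoprotein with a precipitating substrate such as TrueBlue, and count on an ELISpot reader or plate imager. Check the counting settings against manual counts, lock them, and fit curves with a standard script. Fixed plates keep for several days in PBS at 4°C, so staining can be batched.

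For stem antibodies, you may also be able to drop the preincubation and transfer. Adsorb virus alone, then replace it with overlay containing antibody at full final concentration, which can stop infections growing into multicellular foci. This may not hold for every antibody or subtype, so first check in triplicate that the EC50 matches your usual method. Keep preincubation for attachment-blocking antibodies, or if you count single infected cells.

Before switching, test eight to ten antibodies spanning your potency range in both formats on three days. Compare log EC50 values using limits set beforehand, typically agreement within twofold with no trend across potencies. Include stem antibodies if you test them, because their activity against spread makes them more sensitive to overlay changes. A consistent offset can be handled by reporting potency relative to the reference, whereas antibody-specific shifts mean revisiting those conditions.

If no imager is available, a nucleoprotein ELISA readout is a good alternative, though it needs its own bridging. If bridging fails, keep the 24-well format for final values, using an adjustable-spacing pipette and image-based counting, and use 96-well plates for screening.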